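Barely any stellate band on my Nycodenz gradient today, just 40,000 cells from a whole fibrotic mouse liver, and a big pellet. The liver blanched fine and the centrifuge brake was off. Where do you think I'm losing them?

My best bet is incomplete digestion. Blanching shows that the perfusate got through, but stellate cells in fibrotic liver can remain trapped in scar, ending up on the strainer or sinking in clumps. If the liver stayed firm or left stringy pieces, raise the collagenase about 1.5-fold or perfuse five minutes longer, and check that the buffer contains calcium and is 37°C at the cannula. Follow with 20 to 25 minutes of stirring in pronase, collagenase and DNase. Pronase destroys hepatocytes that drag stellate cells down, though it also strips some surface markers. If you instead had a slimy suspension full of dead cells, ease off the digestion and add more DNase.

The next possibility is that they were released but too dense to float, because activated stellate cells often lose lipid. Try raising the final Nycodenz from the usual 8 to 10% to around 11 to 12%, accepting more macrophages and endothelial cells. Lipid loss is less likely to explain a missing band on a choline-deficient high-fat diet (CDAHFD), where many cells that appear to be stellate cells stay rich in droplets and still float.

Third is the gradient itself. Leftover wash buffer dilutes the Nycodenz, and the extra inflammatory cells can overload it. Measure the suspension volume before mixing, split each liver across at least two tubes, and overlay slowly. A big pellet alone tells you little, since most other liver cells belong there.

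The quickest way to distinguish these is to look at the strainer residue and resuspended pellet under UV for blue, rapidly fading vitamin A fluorescence. Glowing cells in fragments mean underdigestion, while plenty of single ones in the pellet mean a density problem. Check any discarded 50 g pellet too. If today's gradient pellet is still fresh and cold, wash it with DNase and rerun it on the denser gradient.

Next time, run a healthy liver alongside, as a poor band from both points to reagents or technique. If only the fibrotic yield stays low, pool two or three livers, or take a denser cut and sort retinoid-positive, CD45-negative cells.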